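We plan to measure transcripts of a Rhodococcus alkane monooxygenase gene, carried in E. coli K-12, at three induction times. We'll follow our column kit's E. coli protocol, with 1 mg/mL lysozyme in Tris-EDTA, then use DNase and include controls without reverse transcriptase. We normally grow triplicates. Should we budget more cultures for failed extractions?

Most people would worry about plasmid DNA carryover, but your DNase and controls already address that.

What caught my eye was the small, stock dose. Such doses mislead when they move from a sensitive target to a stubborn one, which then appears wholly resistant. In malaria parasites, a drug dose that lets detergent release one cytosolic protein can leave another behind, looking as though it were inside an organelle. Rhodococcus cells likewise can withstand a light digestion, yet yield intact RNA on a silica column after 40 mg/mL lysozyme for an hour at 37 °C without detergent.

However, only your gene comes from Rhodococcus. The wall belongs to E. coli, for which the protocol was written, so there is no tougher target. Keep the kit's dose and grow your usual triplicates.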